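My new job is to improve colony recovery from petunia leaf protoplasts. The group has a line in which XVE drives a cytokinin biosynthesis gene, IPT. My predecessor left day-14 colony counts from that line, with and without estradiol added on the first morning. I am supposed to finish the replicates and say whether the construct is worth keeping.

What do those counts actually tell me? They show what estradiol adds to whatever the construct already does. Cells respond to small amounts of cytokinin, so background IPT expression could supply the whole benefit, and induction could overshoot. More replicates of that design might persuade me to discard a useful line.

The deciding comparison has to be against untransformed petunia given the same treatment, zero inducer included. I'll prepare both together on three occasions, matching density and medium. Besides untreated wells, both get 0, 0.1, 1 and 5 µM estradiol in 0.1% DMSO.

The first morning may also be too early. I'll watch a pilot culture for divisions, then dose one set at plating and another shortly before division starts.

I'll compare colonies per plated protoplast between genotypes in each condition, blocking by preparation and adjusting for multiple tests. Plotting yield against IPT transcript will let me treat uninduced cells as a possible low dose. Support for this design comes from one Arabidopsis system, so I'll confirm any gain in another petunia transformant.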